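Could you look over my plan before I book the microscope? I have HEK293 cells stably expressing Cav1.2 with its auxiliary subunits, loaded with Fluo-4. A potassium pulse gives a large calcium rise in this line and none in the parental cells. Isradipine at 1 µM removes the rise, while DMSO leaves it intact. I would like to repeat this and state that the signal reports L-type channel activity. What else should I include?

Your plan is sufficient. Extra blockers matter in tissue with mixed channels, such as mouse renal pelvis, where waves that survive nicardipine may rely on Cav1.3 and their loss in isradipine may involve T-type block. Your response requires the Cav1.2 you introduced, since the parental cells are silent, so neither ambiguity applies.

Repeat isradipine and matched DMSO on independent cultures. Using baseline-subtracted peaks, calculate percentage block as 100 × (1 − drug response / vehicle response), and describe the signal as L-type mediated.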